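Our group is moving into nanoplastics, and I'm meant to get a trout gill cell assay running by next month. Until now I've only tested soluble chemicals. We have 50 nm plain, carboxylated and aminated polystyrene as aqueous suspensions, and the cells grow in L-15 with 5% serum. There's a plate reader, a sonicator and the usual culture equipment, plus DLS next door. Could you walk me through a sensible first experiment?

Start with a 24 hour range finder, checking for clumping because it changes the delivered dose.

1. Check the stocks for azide or surfactant, and dialyse if present.
2. Run DLS in water, sonicating only if clumped. Just before dosing, mix into serum, then add L-15 to reach 5% serum. Start with vortexing alone, since sonicating in medium may clump aminated beads even when it suits the others. Run DLS at 0 and 24 hours against medium alone. If sizes reach hundreds of nanometres, lower the concentration.
3. Dose confluent 96-well cultures in triplicate at 1, 3, 10, 30 and 100 µg/mL, at their usual temperature.
4. Include matched water controls, your usual positive control, particle-free stock filtrate for additive toxicity, and cell-free beads for assay interference.
5. Rinse, then read alamarBlue and CFDA-AM.

Expect the aminated beads to be most toxic, while the others may do nothing. If all are negative, try serum-free L-15/ex, rechecking DLS, since serum masks toxicity.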